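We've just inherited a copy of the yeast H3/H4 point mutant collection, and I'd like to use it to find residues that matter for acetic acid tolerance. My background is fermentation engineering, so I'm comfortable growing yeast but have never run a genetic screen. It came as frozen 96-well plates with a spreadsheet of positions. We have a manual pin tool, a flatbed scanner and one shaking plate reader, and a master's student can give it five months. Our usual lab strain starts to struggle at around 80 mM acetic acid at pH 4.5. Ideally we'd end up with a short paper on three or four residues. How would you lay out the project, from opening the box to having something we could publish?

I'd screen on agar, confirm in the plate reader, and reserve the last two months for rebuilding and characterizing the best mutants.

Spend the first month on stocks and conditions. Pin two working copies into YPD, grow them, freeze in 15% glycerol and put the originals away. Check the spreadsheet for the strain background and matched wild type, which is your control because histone dosage and tolerance may differ from your lab strain's. Pilot it and one library plate at 0 to 120 mM acetic acid in 20 mM steps. Buffer the medium and adjust both it and the acid stock to pH 4.5, since small shifts change the undissociated fraction. Autoclave the agar separately, add the acid after cooling, and use plates within a day or two.

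In month two, screen three independent replicates on acid-free pH 4.5 medium, a mildly inhibitory dose for sensitivity, and a nearly lethal dose for resistance. Pin from diluted cultures, because heavy inocula hide sensitivity. Scan at fixed times, quantify with a tool such as gitter, and normalize to the plate median and each strain's acid-free growth, watching for edge effects. If pinning proves too noisy, the collection is small enough to screen in your reader.

In month three, retest the best 20 to 30 from single colonies using dilution spots and growth curves. Measure lag as well as rate, since acetic acid often mainly extends lag. Sequence the finalists, as inherited plates can contain mix-ups.

In months four and five, rebuild about six mutations in a fresh haploid. This matters most for publication, because library strains can carry suppressors or altered ploidy, and even strong phenotypes may vanish or worsen on rebuilding. Integrate each marked cassette at one H3-H4 locus, since plasmid copy number can alter the phenotype. Confirm by flanking PCR and sequencing, then cross in the deletion of the second locus. Build the wild type identically, check ploidy by flow cytometry, freeze promptly and test three independent isolates each with and without acid.

For those that hold up, compare other substitutions at each residue, test sorbic acid and low pH alone for specificity, and finish with fermentations measuring glucose uptake and ethanol yield. Expect more sensitive than tolerant mutants. Three rebuilt, specific hits with fermentation data would make a reasonable short paper.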